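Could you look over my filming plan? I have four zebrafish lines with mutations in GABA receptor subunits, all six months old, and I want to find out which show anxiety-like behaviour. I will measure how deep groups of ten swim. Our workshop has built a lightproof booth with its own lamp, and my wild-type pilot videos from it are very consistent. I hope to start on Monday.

Run all four lines and their controls in two places: the booth, and an uncovered table in the middle of the room. Use fresh shoals, the same tank and water level, and similar brightness.

A mutant that hugs the bottom when exposed can look normal when sheltered, while another may crowd the surface only in the booth. Consistent wild types cannot tell you which place to trust, because they may barely respond to either.

For each third of the water column, compare the genotype gap between places. How often masking occurs is unknown, so check every line.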